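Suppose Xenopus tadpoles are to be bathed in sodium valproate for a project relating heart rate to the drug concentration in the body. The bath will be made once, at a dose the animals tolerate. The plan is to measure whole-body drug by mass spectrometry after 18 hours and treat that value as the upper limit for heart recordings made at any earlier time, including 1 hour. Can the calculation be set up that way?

Let C be the body concentration and B the bath concentration. With uptake coefficient u and loss coefficient k, a simple balance is dC/dt = uB − kC. Starting from zero, this gives

C(t) = (uB/k)(1 − exp(−kt)).

This curve never falls, which is why a late sample looks like an upper limit. But the solution requires u, B and k to stay constant.

That prediction fails in 6–7-day-old AB zebrafish in 5 mM valproate, where levels are a few percent of the bath at 1 hour and about two-thirds lower at 18. Findings are mixed across labs, and tadpoles need their own check. A similar decline would put the supposed upper limit below the early exposure.

So determine R = C(18 hours)/C(1 hour). Use three pools of six tadpoles per time, harvested at the same stage and washed identically, with calibration in tadpole extract. Record heart rate at both times. Check surface carryover with briefly dipped animals, and check final bath concentration, pH and health, correcting any problem and repeating.

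If R is about 1 or higher, keep the overnight soak and use your measured values. If it is clearly lower, measure the level at every recording time.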